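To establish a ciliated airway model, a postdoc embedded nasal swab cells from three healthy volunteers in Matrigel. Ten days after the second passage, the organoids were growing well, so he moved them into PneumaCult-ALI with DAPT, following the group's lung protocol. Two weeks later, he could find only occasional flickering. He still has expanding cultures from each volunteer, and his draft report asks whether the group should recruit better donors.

Blaming the donors could mean discarding three usable lines. Lung organoids are already hollow when differentiation begins, but nasal ones usually remain solid. Because cilia normally point inward in Matrigel, a sphere without a cavity probably has nowhere to put them. He should inspect his cultures for lumens and repeat the run with a step that enlarges them.

After ten days of expansion, he should photograph the wells and call that day 0. The medium then becomes Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks, without growth factors, DAPT or other inhibitors. He should renew it on day 2 and confirm on day 4 that cavities are larger and more common. Only then should he start complete PneumaCult-ALI, including supplements, heparin and hydrocortisone, with 10 µM DAPT, feeding on alternate days. Beating should be visible at 400× on days 10–14.

Support for this step is qualitative and differs among laboratories, so he should keep directly switched wells alongside and compare the fraction of all organoids that beat.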